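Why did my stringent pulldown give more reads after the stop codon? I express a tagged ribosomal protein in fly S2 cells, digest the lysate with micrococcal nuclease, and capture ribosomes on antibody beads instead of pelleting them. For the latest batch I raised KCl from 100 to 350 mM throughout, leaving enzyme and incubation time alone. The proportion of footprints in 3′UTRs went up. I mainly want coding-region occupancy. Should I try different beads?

Change the digestion before you change the beads. Your extra salt was present while the nuclease worked, and 3′UTR footprints withstand 350 mM KCl well. What removes them is cutting, to which they are more vulnerable than coding footprints. The salt probably restrained the enzyme, though nobody has proved that. Because these fragments can stay with tagged ribosomes through purification, a pulldown does not get around the problem.

For your purpose, go back to 100 mM or digest harder. Divide one lysate between the two salt levels and try several doses in each, from your present treatment up to about six times the enzyme for 2.5 hours. For each tube, calculate 3′UTR reads over all mRNA reads. Track digestion with a sucrose gradient, fragment sizes and the fraction of reads from 18S rRNA, then choose a condition that lowers the 3′UTR share while leaving ribosomes intact.

Not every lab sees this behavior, and most of the support comes from cushion preparations, so let that series decide for your beads.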